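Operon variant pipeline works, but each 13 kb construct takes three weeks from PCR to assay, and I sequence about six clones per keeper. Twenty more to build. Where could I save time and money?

The biggest saving is to stop amplifying all 13 kb, assuming you do now. Cut one verified backbone in bulk and swap in only the changed 1 to 2 kb by HiFi, which should get you nearer two clones per keeper and ten days per batch.

- Check why past clones failed. Parental sequence calls for less template and DpnI, point errors for fewer cycles, and deletions for 30 °C growth with expression repressed. If it's a phage-defence operon with assorted inactivating changes, your cloning strain may not tolerate it, so try transforming assemblies directly into the assay strain.
- Screen by colony PCR, then send one clone for whole-plasmid sequencing at about $15, keeping a spare.
- Transform the assay strain while you wait for sequences.
- Pilot three constructs, then build the other seventeen together.

If the variants recombine shared parts, Golden Gate is worth the setup. For clustered changes, buy synthetic fragments.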